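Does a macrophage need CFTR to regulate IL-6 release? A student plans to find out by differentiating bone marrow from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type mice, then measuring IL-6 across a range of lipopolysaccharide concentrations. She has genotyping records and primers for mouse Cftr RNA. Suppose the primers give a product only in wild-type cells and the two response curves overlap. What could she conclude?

Begin with the possible sources of the transcript:

Total CFTR RNA = mouse Cftr RNA + human transgene RNA.

Wild-type cells have only the first term. The knockout removes that term, as her primers would confirm. However, this strain's marrow-derived macrophages express the nominally intestinal transgene at roughly the wild-type Cftr level, and they contain CFTR protein. Neither total is zero, so overlapping curves cannot establish that CFTR is dispensable.

It follows that a valid check must see both terms. She should amplify RNA from both sets of differentiated macrophages by RT-PCR with primers shared by mouse and human CFTR. A band could come from either species, so she must sequence it. Transgene DNA could also yield human sequence, so the RNA needs DNase treatment, and a control without reverse transcriptase must stay blank.

It also follows that testing loss of function requires eliminating the second term. Transgene-free Cftr-null donors do that, without guaranteeing any change in IL-6. Since intestinal obstruction often kills them early, she should try a few such donors first.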